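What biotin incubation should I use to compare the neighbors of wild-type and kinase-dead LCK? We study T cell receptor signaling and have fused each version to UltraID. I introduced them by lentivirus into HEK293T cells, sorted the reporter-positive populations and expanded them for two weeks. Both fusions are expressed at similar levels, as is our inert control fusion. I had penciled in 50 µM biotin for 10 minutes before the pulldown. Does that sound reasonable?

Yes, go ahead with 50 µM for 10 minutes at 37°C. That pulse becomes unreliable in activated, expanded primary human T cells, where it can give no visible labeling and a sensible starting point is 500 µM for 16 hours. Your fusions are in HEK293T, a cell line in which the short pulse normally works. Using a T cell kinase as bait does not change that, and neither does sorting or expanding the line. An overnight incubation would sacrifice time resolution and might increase background.

Add the biotin to the growth medium, time all dishes identically, and stop by chilling and washing several times with cold PBS so that free biotin does not reach the beads. Process the inert fusion and parental cells in parallel, each with and without the addition. As routine quality control, probe a little lysate with streptavidin and check that both LCK fusions gain signal and differ in pattern from the control. Then carry out replicate pulldowns and compare the two variants.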